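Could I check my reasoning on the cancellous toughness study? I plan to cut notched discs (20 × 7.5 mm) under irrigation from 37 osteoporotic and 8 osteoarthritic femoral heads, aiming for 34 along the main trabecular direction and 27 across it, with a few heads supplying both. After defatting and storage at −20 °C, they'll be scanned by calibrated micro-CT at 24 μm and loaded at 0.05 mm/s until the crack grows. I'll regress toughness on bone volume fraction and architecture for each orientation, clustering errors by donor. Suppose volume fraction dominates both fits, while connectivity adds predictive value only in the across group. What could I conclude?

Let's start with scale. Trabeculae roughly 100–200 μm thick span four to eight voxels, enough for volume fraction and reasonable connectivity estimates. A displacement of about 1 mm takes 20 seconds, so loading is effectively quasi-static. With trabeculae roughly 1 mm apart, only seven or so span the thickness, so we should call the result apparent toughness for this geometry.

Could different donors create the contrast? Chance would separate groups of 34 and 27 by roughly a quarter of a standard deviation in structure, and regression largely accommodates that. We would need a substantially narrower connectivity range in one group, or osteoarthritic heads concentrated in one. Nothing stated suggests either, and the scans and diagnoses will show it.

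The tighter limit is precision. At these sizes, partial correlations must differ by roughly 0.5 to be distinguished, so connectivity can help one fit without the slopes demonstrably differing.

We can conclude that volume fraction is the main predictor in both orientations in this mostly osteoporotic, defatted bone, and that connectivity adds information in the across group. That fits a role for struts linking the main trabeculae. To claim that its effect depends on direction, we should test a connectivity-by-orientation interaction in a pooled, donor-clustered model.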